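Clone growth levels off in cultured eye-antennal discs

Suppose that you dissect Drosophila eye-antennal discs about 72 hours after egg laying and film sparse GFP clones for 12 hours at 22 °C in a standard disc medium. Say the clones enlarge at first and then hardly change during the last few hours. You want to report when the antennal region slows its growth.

Split sibling discs between medium with adenosine deaminase (ADA) and medium with vehicle before you report a developmental slowdown. A flat curve alone cannot distinguish the tissue's own schedule from a culture that is failing. Bench experience suggests that ADA improves long-term culture of young wing discs. Whether it restores stalled growth or helps eye-antennal discs is unknown, so it is the first thing to test.

1. Prepare both conditions from one batch of an established long-term disc medium. Add 41.5 µl of fresh 10 µg/ml ADA (Roche 10102105001) per 50 ml, giving 8.3 ng/ml, and give the control the same volume of vehicle. Record the lot and specific activity. Start without methoprene, which gave no noticeable benefit with young wing discs.

2. Induce sparse cytosolic GFP clones with a 4-minute heat shock at 37 °C, 12 hours before dissection.

3. Mount the discs between a coverslip and a porous polycarbonate membrane in 1 ml of medium. Start with spacers about 50 µm thick.

4. Collect spinning disc stacks with 1 µm steps every 10 minutes for up to 12 hours at 22 °C.

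5. Segment the clones in three dimensions, since area underestimates growth if cells become taller and narrower. Average three consecutive frames for each hourly volume.

6. Calculate ln(V₂/V₁)/(t₂ − t₁) and plot it hour by hour. An overall average can hide a plateau.

7. Run the comparison on two days, and judge it by clone growth or mitoses at 8–12 hours.

If both groups grow well, ADA is optional. If both stall, examine enzyme activity and dose, dissection damage, mounting, light exposure and base medium. If the ADA group does better, keep the enzyme and use those cultures to measure antennal growth. If you cannot run the comparison, include ADA and describe any plateau only as an observation in culture.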